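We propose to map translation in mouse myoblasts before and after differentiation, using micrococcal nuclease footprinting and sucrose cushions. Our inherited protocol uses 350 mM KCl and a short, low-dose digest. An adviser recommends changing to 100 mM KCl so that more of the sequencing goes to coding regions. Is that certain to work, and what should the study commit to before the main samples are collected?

Left as it is, the protocol risks spending much of its output on 3′UTRs. In human U2OS cells isolated by cushion, a mild digest at 350 mM puts as much as a fifth to a quarter of mRNA reads there. For that system the answer is yes: dropping to 100 mM reduces the share, and so does heavier digestion. For mouse myoblasts it is not guaranteed, since the effect was established in other cells and laboratories do not all agree. We will follow the advice subject to this pilot.

1. We will pool myoblasts and divide them before lysis into three conditions, each in duplicate, keeping every sample below 1 ml.
2. All buffers will contain 5 mM MgCl2, 5 mM CaCl2, 1% NP-40 and 1% deoxycholate. Condition A will have 100 mM KCl, while B and C will have 350 mM.
3. A and B will receive 100 U of nuclease for 40 minutes at room temperature. C will receive 600 U for 2.5 hours.
4. Cushions, library preparation and alignment will be identical. For each library, we will calculate 3′UTR reads as a fraction of all mRNA reads.
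5. If A falls below B by more than the difference between duplicates, we will adopt 100 mM. If only C does so, we will adopt the heavy digest. Either outcome gives us a way to control the share, without revealing what the fragments are.
6. If the conditions are indistinguishable, all may have been digested too much or too little, and we will repeat with another range of doses. If they match again, we will retain the inherited protocol.

Remaining 3′UTR counts will not be presented as evidence of translation. We will write the selected salt, detergent, dose and time into the protocol and use them unchanged at both stages of differentiation.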